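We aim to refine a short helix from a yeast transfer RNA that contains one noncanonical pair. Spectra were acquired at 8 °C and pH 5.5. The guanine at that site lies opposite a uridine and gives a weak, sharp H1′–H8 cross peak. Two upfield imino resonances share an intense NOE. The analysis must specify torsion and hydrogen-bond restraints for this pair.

Weak H1′–H8 peaks can mislead when two guanines face each other and trade syn and anti roles, broadening the syn signal. Here the partner is uridine and the peak is sharp, so that concern does not apply. The strongly connected upfield iminos are the ordinary signature of a G–U wobble, in which both bond to carbonyls.

We will calibrate distances against cytosine H5–H6 using r = r_ref × (I_ref/I)^(1/6), restrain the guanine to anti, and apply both wobble hydrogen bonds. Refinement will proceed with the existing data.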